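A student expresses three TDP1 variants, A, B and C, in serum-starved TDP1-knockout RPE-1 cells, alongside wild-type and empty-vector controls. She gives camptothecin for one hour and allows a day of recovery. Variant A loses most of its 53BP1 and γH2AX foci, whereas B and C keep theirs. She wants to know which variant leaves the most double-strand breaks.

Question 1. Can she rule out A?

No. A genotype can lose both markers while retaining breaks, because the markers share a signaling pathway. A could even be the worst.

Question 2. Which measurement decides?

She needs neutral comets on all five lines, in three or more independent experiments. She ranks them by treated minus vehicle mean tail moment at 24 hours.

Question 3. What if A keeps its tails?

She checks by premature chromosome condensation, since such mismatches are thinly documented. Excess fragments would confirm breaks that her stains missed.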